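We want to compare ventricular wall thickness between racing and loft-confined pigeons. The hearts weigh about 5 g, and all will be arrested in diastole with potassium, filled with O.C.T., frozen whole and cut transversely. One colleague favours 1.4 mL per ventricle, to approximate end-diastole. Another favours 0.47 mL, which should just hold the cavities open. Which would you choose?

Unequal contraction would be the standard objection, but arresting every heart in diastole answers it. What separates your options is how much slack remains when the contents turn solid. Anything mostly water enlarges as it freezes, and an enclosure that is freezing too may tear before it yields.

Here the vulnerable enclosure is the thin right free wall. In junglefowl and tinamous it can rupture with just one stroke volume, probably for that reason. Pigeons need their own check, but I suspect that 1.4 mL, well above the predicted stroke volume of 0.95 mL, would leave you walls too torn to measure.

Choose 0.47 mL, which is half a stroke volume, and scale it as 0.5 × 0.175 × M^1.05 mL for heart mass M in grams. Thickness will then be comparative, and need not match that in life. Try several spare hearts, which should show open cavities and unbroken walls. Go lower if they split, and keep the final fraction identical in both groups.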